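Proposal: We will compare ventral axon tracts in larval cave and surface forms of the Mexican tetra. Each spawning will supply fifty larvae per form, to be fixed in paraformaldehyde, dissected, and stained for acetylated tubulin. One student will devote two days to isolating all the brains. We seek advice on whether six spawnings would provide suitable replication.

Review: The replication depends on a manual operation whose total cost has not been counted. When every sample needs individual attention, planned replicates tend to be dropped as time runs out. Six spawnings mean 600 brains, or fifty hours at the zebrafish estimate of five minutes each. Two days would cover only about two spawnings.

Before reducing the design, test another fixative. In larval zebrafish, trichloroacetic acid (TCA) fixation and brief collagenase digestion release intact brains in bulk, probably helped by the lack of cross-linking. Tubulin staining is good, although bright-field detail and some antigens are not. Whether tetras respond similarly needs checking.

Fix spare larvae of both forms overnight at 4°C in 2% TCA in phosphate-buffered saline (PBS) with 1% Triton X-100. Wash, digest in 1 mg/mL collagenase in PBS for 10, 15 or 20 minutes, wash, and swirl gently. A successful pilot should show whole brains with unbroken tracts in both forms. Set the number of spawnings from that recovery, or budget the full dissection time if it fails.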